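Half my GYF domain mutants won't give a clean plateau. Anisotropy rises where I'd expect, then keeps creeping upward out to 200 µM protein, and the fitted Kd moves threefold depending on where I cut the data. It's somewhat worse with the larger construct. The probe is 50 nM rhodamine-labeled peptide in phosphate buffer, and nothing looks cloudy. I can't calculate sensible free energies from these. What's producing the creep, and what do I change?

The likeliest cause is weak, nonspecific binding of rhodamine to the protein, which becomes obvious at the concentrations weak mutants require. Viscosity comes next, especially if your stocks contain glycerol, followed by scatter or soluble aggregates, which can occur in clear solutions.

Run the same titration with 50 nM of an unrelated peptide carrying the same dye, alongside protein-only blanks. If the blanks give appreciable signal, subtract their parallel and perpendicular intensities before calculating anisotropy. If the control peptide still creeps, try 0.01 to 0.05% Tween 20 and 150 mM NaCl, and dialyze the stocks into assay buffer to remove any glycerol. Persistent sticking calls for a more hydrophilic dye, such as fluorescein or Alexa Fluor 488. If only the real probe creeps, suspect protein self-association, and use fresh monomer from gel filtration over a lower concentration range.

You may rescue the existing curves by fitting one site plus a linear nonspecific term, ideally constraining the slope with the control. Apply that model to every variant, and trust a Kd only when it stops moving with the cutoff, since threefold is about 0.65 kcal/mol.

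For mutants that remain unstable, compete with unlabeled peptide at a fixed protein concentration near Kd, or use ITC. Where specific binding never separates from the creep, report a lower limit on Kd.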